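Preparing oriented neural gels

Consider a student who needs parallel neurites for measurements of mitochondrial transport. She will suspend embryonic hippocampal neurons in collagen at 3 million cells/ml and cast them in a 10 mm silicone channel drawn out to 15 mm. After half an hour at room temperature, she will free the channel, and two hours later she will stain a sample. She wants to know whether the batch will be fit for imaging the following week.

Viability counts come from dyes that report a cell's condition at the moment of staining. Under this schedule most neurons will register as living, although few will remain on day 3. Whether the recoil or the wait is responsible remains open. The student should instead free the channel at about five minutes, when short fibrils have formed in the partly liquid collagen. This orients the gel and keeps the neurons alive. She should judge the batch on day 3, using live/dead and metabolic assays against an unstretched gel held for only five minutes.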